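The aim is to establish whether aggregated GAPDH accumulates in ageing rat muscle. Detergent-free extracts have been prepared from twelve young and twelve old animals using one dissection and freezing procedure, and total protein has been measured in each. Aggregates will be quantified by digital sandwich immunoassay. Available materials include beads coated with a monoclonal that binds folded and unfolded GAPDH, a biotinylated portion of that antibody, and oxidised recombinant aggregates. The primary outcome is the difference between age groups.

Antibody selection will precede the main analysis. GAPDH is normally a tetramer, so using the bead antibody again as detector could register the abundant working enzyme and bury any effect of age. We will therefore obtain a second detector against a region exposed only by unfolding.

Both detectors will be tested on extracts from at least ten rats per age group. The preferred pair must separate old from young and leave young extracts near the blank, however modest its absolute signal. Recombinant aggregates will only verify that each run worked, because ranking detectors on them ignores interference from native tetramers.

This strategy is borrowed from plasma p53 and remains a hypothesis for GAPDH. If neither pair qualifies, the outcome will be reported as inconclusive. Otherwise, groups will be compared before and after normalisation to total protein, and the difference will be confirmed in animals not used for selection. Since unfolded monomers could also register, material pulled down with the chosen pair will undergo super-resolution imaging, with denatured monomer as the size reference.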